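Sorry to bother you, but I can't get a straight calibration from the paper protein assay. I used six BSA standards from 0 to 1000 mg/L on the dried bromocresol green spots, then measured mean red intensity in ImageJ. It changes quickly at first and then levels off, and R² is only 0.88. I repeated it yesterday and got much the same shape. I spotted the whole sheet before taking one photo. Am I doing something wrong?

Probably not. That repeatable shape is normal, because the dye starts to saturate and camera intensity isn't linear with concentration.

- Replot your existing data as log10(blank intensity/spot intensity). If it still bends, fit a saturation curve, y = ax/(b + x), or use only the straight region.
- Check timing, since your first spots developed longest. Spot a sheet in reverse order, and if the curve changes, photograph each row at a fixed time, such as 15 minutes.
- If the top standards have red values near zero, increase the exposure while keeping bare paper below 255.

Next time, run triplicates at 0, 50, 100, 200, 400, 700 and 1000 mg/L, and dilute samples that land on the plateau. Judge the fit by whether standards calculate back to within about 15%, rather than by R². If the usable range is still too short, compare your reagent with one in 10 mM citrate at pH 5, since strong or overly acidic buffer can also bend the response on paper.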